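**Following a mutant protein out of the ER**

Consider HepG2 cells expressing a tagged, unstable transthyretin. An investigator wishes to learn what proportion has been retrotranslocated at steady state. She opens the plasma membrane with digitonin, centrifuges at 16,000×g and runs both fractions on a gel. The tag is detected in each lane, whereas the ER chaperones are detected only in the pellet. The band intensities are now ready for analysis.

A medium-speed digitonin supernatant contains small transport vesicles as well as cytosol. ER chaperones mostly stay out of these carriers, so their absence cannot establish that transthyretin crossed a membrane. The band sets only an upper limit on free protein extracted.

The investigator should sediment the vesicles at 100,000×g for 30 minutes at 4°C, following ERGIC-53 to confirm their removal. She should also test both supernatants by detergent-free immunodepletion with an irrelevant antibody control, because enclosed tags are inaccessible. On a per-cell basis, the soluble cytosolic proportion is the final supernatant divided by all three final fractions combined.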